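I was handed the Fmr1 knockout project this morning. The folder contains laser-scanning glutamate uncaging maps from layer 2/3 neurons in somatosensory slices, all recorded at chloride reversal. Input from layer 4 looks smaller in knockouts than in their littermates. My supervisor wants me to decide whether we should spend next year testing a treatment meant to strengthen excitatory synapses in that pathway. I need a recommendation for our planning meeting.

The decision assumes that a smaller map means weaker excitatory connections. But my flash also hits parvalbumin interneurons, which fire earliest and can apparently veto spikes in the layer 4 cells I mean to stimulate. If that veto differs by genotype, we could spend a year on the wrong synapse. Chloride reversal only hides inhibition in the cell I patch. I can't apply a fixed correction when the loss varies with layer, and a GABA-A blocker would give me epileptiform bursts.

I need maps with PV cells momentarily turned off. I'll cross the line to PV-Cre, inject Cre-dependent eNpHR3.0 virus and allow 2–4 weeks. With only 0.5–1 mm of spread, I must inspect grid coverage in every slice.

I'll use room-temperature ACSF (2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate, 50 µM D-AP5) and cesium gluconate at about −60 mV. My starting flash will be 355 nm at 50 mW for 0.3–0.8 ms, with pseudorandom sites 100 µm apart and 5 seconds between them.

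The rig needs a dichroic that bounces yellow and lets UV through. Full-field 593 nm goes on 7 ms before the flash and off 60 ms after. I'll raise it until cell-attached, labeled PV cells stop giving evoked spikes in both genotypes. Each neuron gets mapped both ways.

My score is summed EPSC amplitude for onsets at 3–25 ms, skipping the earlier direct responses, less spontaneous rate × mean amplitude × 22 ms. I'll tabulate silenced-to-control ratios per layer and genotype. If I divide by spike counts, their lighting has to match.

At −5 mV, I should see IPSCs at 2–10 ms drop and later ones mostly hold. If the EPSC rate stays up much past 10 ms, I'll suspect polysynaptic input.

These will still be lower bounds, given opsin-negative PV cells, other interneurons and cut axons. The approach has little evidence behind it, so I need our own ratios. I'll recommend the treatment study if the deficit survives silencing. If it vanishes, I'll investigate inhibition first.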